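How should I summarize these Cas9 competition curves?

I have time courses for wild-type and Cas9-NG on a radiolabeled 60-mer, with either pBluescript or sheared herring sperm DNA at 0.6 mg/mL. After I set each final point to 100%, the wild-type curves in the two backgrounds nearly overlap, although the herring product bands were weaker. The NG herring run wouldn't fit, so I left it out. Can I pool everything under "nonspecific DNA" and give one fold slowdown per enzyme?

Keep them apart. The weak bands and the run you dropped are probably your main result.

Gram for gram, sheared genomic DNA can suppress Cas9 much more than plasmid does. For wild-type, the extra inhibition shows up chiefly as a low plateau, perhaps a fifth of the target, with little further slowing of the fast phase. Setting the last point to 100% removes exactly that difference. A relaxed-PAM enzyme such as NG can remain at baseline, leaving nothing to fit.

Start by requantifying your gels as product divided by product plus substrate. Then fill in the experiment:

1. Find how much of each preparation is active by letting it react to completion with an equal concentration of 60-mer. Around half would be unsurprising.
2. Run one dilution series for pBluescript and another for herring DNA, each at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. NG may respond at doses that leave wild-type untouched.
3. Have target and competitor together in the tube before the ribonucleoprotein goes in.
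4. Collect points from seconds out to roughly two hours, with plenty early on. If NG stays flat, move down in dose before adding later points.
5. Fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)) to the unscaled fractions with floating amplitudes. Fall back to a single exponential if the data cannot define two.
6. Show amplitudes and rates for every competitor and dose. Compare slowdowns where both enzymes cut measurably, and restore the omitted run as below your detection limit if it is flat.
7. Confirm with a different guide and a gel shift using nuclease-dead protein. Less bound 60-mer would support trapping on competitor.

Be cautious about explaining the difference. Greater sequence variety and ragged fragment ends are both candidates, while supercoiling looks unlikely. Your numbers also need not hold for intact genomes or chromatin.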